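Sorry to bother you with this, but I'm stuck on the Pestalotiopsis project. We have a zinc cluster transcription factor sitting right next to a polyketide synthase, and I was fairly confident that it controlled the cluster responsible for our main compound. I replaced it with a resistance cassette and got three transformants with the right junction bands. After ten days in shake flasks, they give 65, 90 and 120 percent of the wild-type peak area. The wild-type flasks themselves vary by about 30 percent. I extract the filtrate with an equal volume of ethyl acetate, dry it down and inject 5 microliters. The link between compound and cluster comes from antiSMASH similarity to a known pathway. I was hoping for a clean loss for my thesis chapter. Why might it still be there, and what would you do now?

My best bet is that this factor isn't needed for your compound. Your values fit wild-type scatter, so there is no evidence of even a partial loss.

Most likely, the compound comes from another cluster, since antiSMASH similarity is only a lead. Alternatively, the cluster is right but the factor is redundant or regulates something else, which is common even for immediate neighbors. The third possibility is that your transformants retain wild-type nuclei, which junction bands cannot exclude.

Check that first, because it takes a day. Run a PCR inside the deleted region, with wild-type DNA and a control amplicon. If a band appears, purify by two rounds of single-spore or hyphal-tip isolation on selection and retest.

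If they are clean, delete the polyketide synthase itself. Loss of the peak confirms the cluster, while persistence sends you to other synthases expressed during production. Meanwhile, run RT-qPCR on the synthase in both strains around days four and seven. If its transcript collapses while the compound stays, the assignment is probably wrong. If it holds steady, the factor is dispensable here, and overexpressing it is your fallback for finding its targets.

Next time, use five flasks per strain, add an internal standard before extraction and normalize to dry weight. Compare whole chromatograms too, since a missing minor peak could be your chapter.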